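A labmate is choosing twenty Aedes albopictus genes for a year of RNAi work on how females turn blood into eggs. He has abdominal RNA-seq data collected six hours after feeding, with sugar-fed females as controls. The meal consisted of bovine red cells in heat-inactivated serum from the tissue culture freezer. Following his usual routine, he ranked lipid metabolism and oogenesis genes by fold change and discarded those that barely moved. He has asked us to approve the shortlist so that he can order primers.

The serum from the tissue culture freezer was heat-inactivated, so this ranking reflects a processed meal. Heating can shift hundreds of mosquito genes twofold or more, mostly leaving them lower than after an unheated meal. Lipid metabolism and oogenesis are among the affected functions. His filter may therefore have discarded good candidates, and reanalyzing the same reads cannot show which ones.

Before ordering, he should obtain unheated serum and split each donor's portion. Half goes to 56°C for 30 minutes, and half stays fresh or promptly frozen. He should mix both 1:1 with the same washed cells, check complement activity by hemolysis, and feed them alongside sugar. At least four pools of five abdomens per group at six hours is a reasonable start.

He should then rebuild the shortlist from unheated versus sugar, using confidence intervals as well as fold changes. Unheated versus heated will flag genes sensitive to preparation, and heated versus sugar will check his original ranking. The evidence on heating is limited, so his list may largely survive, but he should find out before committing a year.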